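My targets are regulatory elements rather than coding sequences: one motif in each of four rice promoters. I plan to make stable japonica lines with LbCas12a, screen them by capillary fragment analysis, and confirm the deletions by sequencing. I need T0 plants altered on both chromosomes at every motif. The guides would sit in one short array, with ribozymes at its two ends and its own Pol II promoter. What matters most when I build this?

Flank every crRNA with its own hammerhead and HDV ribozymes, keeping that dedicated Pol II promoter. Ribozymes at the array ends alone can leave editing poor, even with a strong promoter. Individual flanking gives close to complete biallelic editing for four-gene knockouts in japonica transformed with Agrobacterium and cultured at 32 °C.

Labs don't all see the same outcome, so try your promoter spacers in both layouts at once, with 30–60 independent lines each. Compare the sequence-confirmed fractions biallelic at every motif. Take the individually flanked version if it is clearly ahead, and otherwise stay with the array.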